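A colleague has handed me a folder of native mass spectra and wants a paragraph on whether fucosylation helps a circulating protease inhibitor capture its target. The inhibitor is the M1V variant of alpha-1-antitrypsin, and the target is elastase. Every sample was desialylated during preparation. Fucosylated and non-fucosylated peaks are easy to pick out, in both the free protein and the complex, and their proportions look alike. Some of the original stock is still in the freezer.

Every sample has lost its sialic acids, and core fucose appears to act through those very tips. I should therefore expect equal ratios here, although the fucose remains, and I cannot conclude that it does nothing in blood. I will thaw the stock and assay digested and undigested portions with identical, limiting elastase, at least three times independently. Dividing the monofucosylated form's complex/free ratio by its non-fucosylated partner's should give about one after digestion and more than one before. Any other variant or inhibitor will need its own check.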